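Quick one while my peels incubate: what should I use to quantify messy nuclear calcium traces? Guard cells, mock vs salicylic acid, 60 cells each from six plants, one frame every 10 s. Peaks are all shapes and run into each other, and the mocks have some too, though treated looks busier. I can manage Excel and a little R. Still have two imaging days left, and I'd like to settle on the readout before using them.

Use mean ΔF/F0 per nucleus over a fixed window after treatment. This is the area under the curve divided by time, so it captures "busier" without your having to separate peaks. Some activity in mocks is common in guard cells.

1. Subtract background from each trace. Exclude nuclei only for reasons set in advance, such as drifting out of focus.

2. Set F0 to the 20th percentile of that nucleus's pretreatment frames (PERCENTILE.INC in Excel), so spontaneous spikes don't inflate it. Calculate (F − F0)/F0, using the ratio as F if your sensor is ratiometric.

3. Average this over the same window for every cell, say 30 minutes after addition, and subtract its pretreatment mean.

4. Average the cells within each plant and treatment, since your n is six plants. If each plant supplied both treatments, use t.test(sa, mock, paired = TRUE) in R. Otherwise, drop the pairing.

5. Plot the plant means over the individual cells, and report the difference with its confidence interval. A heatmap with one row per nucleus will show whether all cells respond or just a few.

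As a secondary readout, use the fraction of time above a fixed threshold, about three standard deviations above baseline in quiet stretches. This is more informative if cells are active for longer but their amplitudes vary widely. Skip peak counting, because merged peaks can make your busiest cells score low.

If you have no pretreatment frames, take F0 as the 10th percentile of the whole trace and skip the pretreatment subtraction, accepting that this underestimates sustained rises.

For the remaining days, keep the 10 s interval and imaging settings, and record 10 minutes of baseline. Favour new plants over more cells, with a solvent-matched mock and a treated peel from each, in alternating order. Check today that the salicylic acid solution matches the mock's pH, since acidification can itself change sensor fluorescence.

If mock activity obscures the difference, check your buffer, as even 20 µM CaCl2 can drive nuclear spikes in Arabidopsis guard cells. Open a spare pair of peels as usual, then image without added CaCl2 to see whether the mock quietens and the treated peel still responds. Don't pool data from different buffers.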